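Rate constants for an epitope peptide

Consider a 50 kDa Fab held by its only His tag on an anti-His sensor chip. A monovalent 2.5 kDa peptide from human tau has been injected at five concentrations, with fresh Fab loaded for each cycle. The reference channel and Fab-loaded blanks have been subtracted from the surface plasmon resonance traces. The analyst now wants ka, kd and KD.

Look for downturns or negative tails that increase with concentration, and exclude reference binding. Antigen can apparently dislodge the much heavier Fab, a loss that peptide-free blanks miss. If these signs appear, replace global 1:1 fitting with separate fits. Fit association, cut before the downturn, to R = Req × (1 − exp(−kobs × t)); the slope of kobs against molar concentration is ka. Fit dissociation from the injection's end to R = A × exp(−kd × t) + offset, allowing negative offsets. Then KD = kd/ka. This approximation is unvalidated, so vary the windows and switch to biotin capture if estimates move.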